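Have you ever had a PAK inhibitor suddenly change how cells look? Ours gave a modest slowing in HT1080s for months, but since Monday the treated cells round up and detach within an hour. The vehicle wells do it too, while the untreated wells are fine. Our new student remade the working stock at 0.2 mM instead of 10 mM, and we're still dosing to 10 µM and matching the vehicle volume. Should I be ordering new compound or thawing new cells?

You shouldn't need either, because this looks like solvent toxicity. Dosing to 10 µM from a 0.2 mM stock is a 1:20 dilution, so, assuming it's in neat DMSO, your cells now get 5% instead of 0.1%. That can round them up within an hour, and it explains why the vehicle wells suffer while the untreated ones are fine.

Remake the stock at 10 mM and go back to 1:1000, or 1 µL per mL, with 0.1% DMSO as the control. If the student diluted it to avoid pipetting tiny volumes, have them make a batch of drug-containing medium just before use and divide that between the wells.

To confirm, compare untreated cells, 0.1% DMSO, 5% DMSO and 10 µM drug from the new stock for an hour or two. Only the 5% wells should round up. If the 0.1% wells do too, open fresh cell culture grade DMSO and check which solvent was actually used. If only the drug wells do, recheck the weighing and calculation before ordering more.

Exclude the runs made with the dilute stock, and add the stock concentration and final DMSO percentage to the protocol.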